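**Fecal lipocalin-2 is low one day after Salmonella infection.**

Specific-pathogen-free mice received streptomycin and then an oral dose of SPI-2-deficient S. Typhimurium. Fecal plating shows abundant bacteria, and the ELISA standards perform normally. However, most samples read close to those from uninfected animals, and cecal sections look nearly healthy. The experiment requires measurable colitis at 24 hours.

**Suspect the pretreatment first.** The community that survives streptomycin can permit dense growth of a SPI-2 mutant with little early inflammation. Functional SPI-1 does not rule this out. Ampicillin leaves a different community and can produce roughly 100-fold higher lipocalin-2 on day one.

**Change the regimen as follows.**

1. Verify that the strain is already ampicillin-resistant, because residual drug may suppress sensitive bacteria.
2. Administer 20 mg ampicillin sodium salt in 50 µL sterile water once by oral gavage.
3. Wait 24 hours, then infect orally with 5 × 10^7 CFU.
4. Pretreat all compared groups alike, and use littermates when comparing genotypes.

**Check it locally.** This advice rests on small groups from one institution, so run a pilot with your working strain. Expect minimal lipocalin-2 before infection. One day afterward, expect levels well above 200 ng/g, about 10^9 CFU/g feces and histological colitis.

**Know the limits.** Neither antibiotic gives much inflammation if the strain lacks both SPI-1 and SPI-2 function. Data collected under different pretreatments cannot be compared directly.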